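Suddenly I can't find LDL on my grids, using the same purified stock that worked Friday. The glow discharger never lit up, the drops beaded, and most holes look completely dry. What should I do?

Get the glow discharger working and make fresh grids. With no plasma, the carbon stayed hydrophobic, so the drops beaded and blotting left the holes dry. Your LDL stock is probably fine.

The likeliest fault is that the chamber never reached its operating vacuum, so watch the gauge during an empty run. If the pressure stays high, clean and reseat the lid and O-ring, close the vent valve and check the pump. If it pumps down normally, check the current setting, gas inlet and lid interlock. If it still won't light, leave the high voltage side to the facility.

Once you see a purple glow, treat the grids carbon side up, starting at about 15 mA for 30 to 60 seconds at 0.4 mbar, or using Friday's settings. Use them within 30 minutes. Test a spare with 3 µL of buffer, which should spread readily, then freeze with Friday's concentration and blot settings.

If the unit stays dead, borrow another or use a plasma cleaner with a short recipe suitable for carbon. Avoid adding detergent to improve wetting, because it can disrupt LDL.

Should the drops spread but the holes remain dry, shorten the blot by a second or two and check that humidity is near 100%. Only question the stock if you get good ice with no particles, and check it by negative stain.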